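When you select diamide-tolerant mutants from a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library on LB-kanamycin agar at 37 °C, expect no colonies within 40 hours at a fifth of the 2 mM dose that only delays the unshocked parent in broth. Borrowing the broth dose would cost you a round of screening and leave you with empty plates.

The usable window is narrow. In this system, 200 µM gives single colonies, half that lets poorly tolerant satellites appear after about 16 hours, and double gives nothing within 40 hours.

The cause of the gap is not established. A broth culture probably recovers by using up diamide, while diffusion may keep resupplying it around scattered cells on agar. Heat shock, kanamycin or the smaller inoculum could instead be responsible. Calibrating under your real screening conditions works whichever is right.

For another strain, medium, pretreatment or oxidant, the ratio is unknown, so run a pilot. Prepare fresh plates with a twofold series from your broth dose down to about one thirtieth of it, plus an oxidant-free control. Read them at 16, 24 and 40 hours. Go higher if everything overgrows and lower if only the control grows. If plates jump from overgrown to empty, test doses in between. If even the control is empty, fix viability first.

Ordinary antibiotic plates remain right for maintaining clones and counting the library. The number of cells screened equals antibiotic-resistant colony-forming units per mL × mL per plate × number of plates. A dose calibrated in broth remains right for liquid assays with the same medium, vessel and inoculum.

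Even at 200 µM, most picked colonies do no better than the parent in broth, so retest them all. One way is to add 10 µL of overnight culture to 200 µL of LB with 2 mM diamide and follow growth for 30 hours alongside three parental wells. Shortlist clones that reach OD600 0.5 more than one standard deviation sooner than the parental mean. Rebuild hits as clean deletions to exclude secondary mutations. Test these under the exposure you care about, because the best mutant changes with the dosing conditions.

Before committing the full screen, titrate diamide on the selection agar with your real library, pretreatment, antibiotic and inoculum, and use the dose that gives sparse, discrete colonies.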